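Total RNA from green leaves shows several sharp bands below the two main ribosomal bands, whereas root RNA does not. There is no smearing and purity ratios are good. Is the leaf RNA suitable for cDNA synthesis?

Yes, the leaf RNA is suitable. The extra bands are almost certainly chloroplast ribosomal RNAs, namely 16S and the naturally cleaved pieces of 23S, which run below the cytosolic 25S and 18S bands. Roots contain far less plastid RNA, so they show just the main pair. Degradation would give smearing and a fading 25S band.

I would go ahead as follows:

1. Treat the RNA with DNase, then inactivate or remove the enzyme, since good purity ratios do not exclude genomic DNA.
2. Use 0.5 to 1 µg of RNA per 20 µl reaction, keeping the amount equal across samples.
3. Prime with oligo(dT) for nuclear mRNAs. Use random hexamers or gene-specific primers for organellar transcripts, which generally lack stable poly(A) tails.
4. Include a control without reverse transcriptase, and dilute the cDNA five- to tenfold for qPCR.

If you compare leaf and root expression, normalise to two reference genes that are stable in both tissues, because chloroplast rRNA makes up a substantial share of the leaf total. Should you run the samples on a Bioanalyzer, choose the plant assay, as these same bands can lower the integrity score of perfectly good RNA.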